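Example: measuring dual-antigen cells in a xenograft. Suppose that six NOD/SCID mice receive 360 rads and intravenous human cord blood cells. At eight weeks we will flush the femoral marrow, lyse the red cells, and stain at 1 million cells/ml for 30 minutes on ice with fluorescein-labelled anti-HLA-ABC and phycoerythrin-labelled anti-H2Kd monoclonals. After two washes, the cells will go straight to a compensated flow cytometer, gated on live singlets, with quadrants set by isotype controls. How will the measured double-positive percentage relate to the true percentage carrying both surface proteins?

Each monoclonal recognises one epitope on a class I molecule. Anti-HLA-ABC binds a determinant shared by the human proteins, while anti-H2Kd binds an allele-specific determinant on the mouse protein, which NOD/SCID mice express. Class I is abundant on most marrow leukocytes, so specific staining is bright. Staining on ice limits internalisation, the singlet gate removes most human-mouse doublets, and compensation corrects fluorescein spillover into the phycoerythrin channel.

Could ordinary cells appear double-positive because an antibody binds the other species' class I, or simply sticks? That would require off-target binding strong enough to carry them over the quadrant boundary. Although the proteins are related, their sequences differ considerably, and these antibodies are routinely paired to distinguish human from mouse cells in xenografts. Non-specific binding is usually far dimmer than class I staining. The stickiest cells, the dead ones, are gated out, two washes remove loosely bound antibody, and the isotype controls approximate the remaining background, including Fc receptor binding. What gets through should be roughly a fraction of a percent, which matters only if double-positives are themselves that rare.

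The measured double-positive percentage should therefore closely match the true percentage of live marrow cells carrying both surface proteins, within counting error and that small background. This holds whether a cell made both proteins or acquired one from a neighbour, since either way it carries both.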